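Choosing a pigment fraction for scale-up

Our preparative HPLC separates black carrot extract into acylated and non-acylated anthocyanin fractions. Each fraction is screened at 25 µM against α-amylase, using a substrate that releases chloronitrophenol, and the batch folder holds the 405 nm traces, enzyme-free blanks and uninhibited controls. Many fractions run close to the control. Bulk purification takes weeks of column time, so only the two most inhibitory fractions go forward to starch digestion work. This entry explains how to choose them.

Each screening rate comes from a rise in color, which is taken to represent the same amount of product in every well. Black carrot fractions can inflate that rise despite HPLC purification, apparently enough to cancel the 10–25% inhibition expected of a cyanidin glycoside at 25 µM. Co-purified compounds may enhance the product's absorbance, although this is unproven. Blanks contain no product and would miss it, so choosing from the screen alone could discard the best fraction.

1. Keep every fraction that matches or outruns the control. A match is inconclusive, and a faster rate warns of interference.
2. Equilibrate fractions at assay pH for an hour so that their color settles. Keep optical work at or below about 50 µM, because more pigment swamps the signal.
3. Run pH-matched chloronitrophenol standards with and without each fraction. If the slopes differ, convert rates with the matching slope. This correction is unvalidated, so continue either way.
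4. Measure rates by single-injection isothermal titration calorimetry. This is the decisive step, because color cannot affect it. Equilibrate about 1 mM substrate at 37 °C, with or without 100 µM fraction, and inject enzyme once to about 5 nM.
5. Record baseline-corrected power P(t) until it returns to baseline. Adjust the enzyme so that inhibited runs finish, since the calculation requires total heat.
6. Integrate for cumulative heat Q(t) and total heat Qtot. With starting substrate S0, plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot). Inhibitors lower the curve. Confirm that Qtot resembles the control's, as it should for the same completed reaction.
7. Verify fraction concentrations and run commercial cyanidin-3-glucoside at an equal dose under identical conditions. Labs disagree about black carrot's relative potency, so check each batch and give no automatic credit for acylation.
8. Repeat at 25 µM to separate interference from a dose effect. If only calorimetry detects inhibition there, scale up its top two fractions.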